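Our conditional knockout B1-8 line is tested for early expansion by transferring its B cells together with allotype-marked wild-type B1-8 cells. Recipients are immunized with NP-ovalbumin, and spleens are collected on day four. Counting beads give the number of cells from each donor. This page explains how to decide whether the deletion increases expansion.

The wild-type count in a shared spleen can depend on the cells it competes with. A knockout that takes more T cell help may therefore open a gap mostly by reducing that count.

1. Give half the recipients knockout plus reference cells, and half wild-type littermate plus reference cells. Match the reference preparation, allotypes, ratio, dose and immunization so that only the competitor's genotype differs.
2. Plot absolute numbers for all four populations, because donor percentages cannot separate one side's gain from the other's loss.
3. Subtract the littermate mean from the knockout mean to obtain the knockout's change under competition.
4. Subtract the reference mean in control mice from that in knockout recipients to obtain the neighbors' change. This step matters most, because a control-corrected gap still contains that change.
5. Compute confidence intervals across mice, blocking by experiment. Accept the reference as unchanged only if its interval excludes a meaningful part of the gap, since a nonsignificant shift can still be large.
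6. Check that any shift repeats, because the supporting evidence covers just one B cell receptor.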